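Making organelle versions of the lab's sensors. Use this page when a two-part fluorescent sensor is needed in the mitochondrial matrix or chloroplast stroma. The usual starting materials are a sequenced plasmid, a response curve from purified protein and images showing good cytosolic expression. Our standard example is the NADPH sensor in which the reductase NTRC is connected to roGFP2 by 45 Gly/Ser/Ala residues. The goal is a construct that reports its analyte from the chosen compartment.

1. **Shorten the linker in the main construct.** For NTRC–roGFP2, use 30 Gly/Ser/Ala residues. Simply adding a targeting peptide can fail outright, because the 45-residue form does not accumulate in either organelle. The shorter form enters both and keeps its NADPH response. For other sensors, try two or three lengths, since too short a tether could hinder domain contact.

2. **Use an ordinary targeting peptide.** The human cytochrome c oxidase subunit 8 presequence is sufficient for mitochondria, and the pea ferredoxin-NADP+ reductase transit peptide serves for chloroplasts. Follow it with NTRC containing both catalytic domains, then the linker, then roGFP2.

3. **Order the original length with the same peptide.** This makes the linker the only difference. Stronger presequences and other linker compositions are untested and must not replace the shortened construct.

4. **Image every variant against an organelle marker.** Diffuse cytosolic signal indicates a targeting problem. Absent signal may also reflect low expression or degradation. Use protease protection when matrix localization needs proof.

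5. **Select for both location and response.** Add NADPH to purified dimer, because the monomer is unresponsive, and perturb NADPH supply in cells.

6. **Make a matched inactive control.** Keep the chosen linker and mutate all four NTRC active-site cysteines to serines. Dithiothreitol and peroxide act on roGFP2 even in this mutant, so responses to them do not demonstrate sensing.

7. **Calibrate inside the organelle.** Full reduction and oxidation set the limits of the 405/488 nm excitation ratio. Record time-matched untreated cells, because mitochondrial signals can drift toward oxidation in nutrient-poor buffer.

Treat 30 residues as a starting point and let step 4 decide. The evidence is qualitative and limited to one sensor with two linkers. The mechanism is unknown, exact sequence may contribute, and other compartments are untested. Cytosolic constructs need no shortening.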